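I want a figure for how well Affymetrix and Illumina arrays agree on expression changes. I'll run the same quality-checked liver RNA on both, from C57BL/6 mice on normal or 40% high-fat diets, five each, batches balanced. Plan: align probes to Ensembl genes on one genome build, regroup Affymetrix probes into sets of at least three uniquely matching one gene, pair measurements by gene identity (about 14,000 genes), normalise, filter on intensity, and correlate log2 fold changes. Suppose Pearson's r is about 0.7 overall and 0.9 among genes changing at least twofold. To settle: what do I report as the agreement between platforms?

My first question is whether pairing by gene makes the platforms look worse than they are, since their probes may target different exons or transcript ends. That would matter only where diet changes isoforms differently, or where a probe misses the expressed form. To lower the correlation substantially, this would have to affect many responsive genes. Most dietary responses should move a gene's main transcripts together, and remapping and intensity filtering remove many poor probes. An r of 0.9 among strong responders also argues against widespread mismatch. What remains is a fair part of how the platforms differ in use.

Then I consider why the two figures differ. Most genes barely change, so noise weighs heavily in the overall correlation. Selecting twofold changes widens the spread relative to that noise and naturally raises r, so 0.9 describes only that subset.

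I would report r ≈ 0.7 for log2 fold changes across all matched genes passing the intensity filter as the overall agreement, alongside r ≈ 0.9 for genes changing at least twofold. I would give both gene counts, say which platform defined the subset, and show the scatterplot with its slope, since correlation does not establish equal magnitudes.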